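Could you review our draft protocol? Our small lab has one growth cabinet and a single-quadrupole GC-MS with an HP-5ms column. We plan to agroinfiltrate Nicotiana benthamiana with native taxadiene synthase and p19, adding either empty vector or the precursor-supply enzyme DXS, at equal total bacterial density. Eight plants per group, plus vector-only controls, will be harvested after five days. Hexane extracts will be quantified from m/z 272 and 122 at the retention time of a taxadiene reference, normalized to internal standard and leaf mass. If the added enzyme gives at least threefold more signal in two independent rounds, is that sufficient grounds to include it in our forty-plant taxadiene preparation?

The decision requires only that DXS raise recoverable taxadiene, so the test is whether anything else could produce a threefold difference. Native taxadiene synthase carries a plastid transit peptide, placing it where DXS feeds the pathway to geranylgeranyl diphosphate. A real increase is therefore plausible.

Unequal delivery is the first alternative. Empty vector takes the place of the DXS strain at equal total density, so both groups receive the same dose of synthase and p19. Competition from expressing another protein would tend to lower the DXS group's yield, and that cost would apply equally in the preparation.

Normalization is the second. DXS could stress leaves and reduce their water content, inflating signal per gram. However, a threefold artefact would require losing two-thirds of the fresh mass, leaving visibly shrivelled tissue. Extraction and injection differences are generally tens of percent and are largely corrected by the internal standard.

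Chemical interference is the third, since DXS can raise other isoprenoids and the vector-only plants do not reproduce that condition. To mislead, an endogenous product would have to coelute with the reference, yield both m/z 272 and 122, and contribute twice the signal of the baseline taxadiene. That is a remote coincidence for a product normally prominent in such extracts. Detector saturation would compress a true gain.

Finally, expression varies between plants. Even assuming a 50% coefficient of variation, eight plants per group give a standard error of about 0.25 on the natural log of the ratio, whereas threefold corresponds to 1.1. Chance is very unlikely to deliver that twice. Forty plants may crowd the cabinet and lower absolute yield, but the infiltration and harvest are otherwise the same, and modest shading is unlikely to erase so large an advantage.

A threefold gain in both rounds is sufficient grounds to include DXS, with little risk of being misled. The protocol can go ahead as drafted.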